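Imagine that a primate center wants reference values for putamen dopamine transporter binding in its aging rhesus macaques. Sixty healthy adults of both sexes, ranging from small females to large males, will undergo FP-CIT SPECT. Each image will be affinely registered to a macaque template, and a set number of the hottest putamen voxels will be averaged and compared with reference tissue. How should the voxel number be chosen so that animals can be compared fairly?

Registration multiplies every volume by DET = |det(A[:3,:3])|, where A maps native to template millimeters without voxel-size scaling. Intracranial volume is therefore roughly proportional to 1/DET.

Now assume that striatal volume grows as intracranial volume^0.4. Native striatal volume would go as DET^−0.4, and registered volume as DET × DET^−0.4 = DET^0.6. A set count would then sample a smaller, hotter fraction in a small head. Sampling a constant fraction would require

N = round(N₀ × DET^0.6),

where N₀ is the count chosen for a template-sized head.

In adult humans, fixed counts do give higher binding ratios in smaller heads, although this geometry is only a possible explanation. The scaling is untested in macaques, so let the healthy animals decide.

Calculate SBR = (mean / reference) − 1 with both N₀ and N, and regress each on DET, age and sex. Use N if a positive slope shrinks and the spread narrows. If most of the slope persists, use fixed-count SBR − μ × (DET − mean DET), with these animals' fixed-count slope μ and mean. If there was no slope, or scaling reverses it, build the reference values with N₀.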